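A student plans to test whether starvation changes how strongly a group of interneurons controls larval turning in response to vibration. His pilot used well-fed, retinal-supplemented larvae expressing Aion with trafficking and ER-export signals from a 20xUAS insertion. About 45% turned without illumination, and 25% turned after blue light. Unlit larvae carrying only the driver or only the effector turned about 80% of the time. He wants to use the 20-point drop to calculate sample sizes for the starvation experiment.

A light-induced drop reflects the neurons' normal contribution only if the animals behave normally before the light arrives.

Question 1. Should he base his calculation on 20 points?

He should not. His unlit larvae already fall 35 points below their genetic controls. Heavy expression of Aion with these signals can cause such a deficit, so the drop may understate the contribution. More larvae would not remove that bias.

Question 2. How can he obtain a usable estimate?

He should exclude stray light, close the channels at 595 nm, and repeat the unlit comparison. If the gap persists, he should use 5xUAS at the same landing site. That level is supported in only one neuron type, so he must confirm a normal baseline, adequate inhibition, and recovery in both fed and starved larvae. The new pilot then informs his calculation.

Question 3. Would he also choose 5xUAS for KCR1?

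No, he would start with its validated 20xUAS lines, since strong expression does not always disturb behavior and 5xUAS is untested for KCR1. He would still check unlit animals against both controls.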